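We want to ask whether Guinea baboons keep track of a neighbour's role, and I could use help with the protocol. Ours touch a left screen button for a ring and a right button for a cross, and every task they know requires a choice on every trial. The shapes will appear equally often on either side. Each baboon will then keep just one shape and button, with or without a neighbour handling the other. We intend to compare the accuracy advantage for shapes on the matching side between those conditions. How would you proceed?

First establish whether a baboon working alone leaves the other shape unanswered. Capuchins trained only on two-choice joystick trials respond on nearly every solo trial, and constant responding also occurs in manual tasks with marmosets and Tonkean macaques. With equally frequent shapes, that yields 50% accuracy on both sides. The advantage vanishes regardless of how position affects the animal, making any paired effect look social.

Results vary between labs, so run a solo session and tabulate absolute accuracy and response rates for the assigned (go) and other (no-go) shape. Where go responses clearly outnumber no-go responses, estimate the solo effect directly.

Where both rates approach 100%, withholding training is the first thing to try. Brown capuchins using joysticks improve partially and then show a compatibility effect without a partner. The schedule is untested in baboons on touchscreens, so a solo effect is possible but not assured.

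1. Centre the shapes and give 20 forced trials, 10 per shape, followed by 40-trial blocks.
2. Pay one 45 mg pellet for a correct touch or correct restraint, and impose a 5 s timeout for mistakes.
3. Raise the response window in stages from 1 s to 5 s. Each increase requires two successive blocks at 80% or above.
4. Start every test with 20 forced trials, then repeat 10-trial blocks until the baboon gets 8 right.
5. Present 40 balanced lateral trials with restraint paid and 40 with it unpaid, in varying order, to control for the paired task's reward pattern.
6. Verify that restraint is selective during testing, then analyse accuracy in a binomial mixed model with baboon as a random effect.

Plan on your baboons needing this training. Base the social comparison on animals that withhold selectively at test, and report their accuracy and withholding rates beside the difference scores.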